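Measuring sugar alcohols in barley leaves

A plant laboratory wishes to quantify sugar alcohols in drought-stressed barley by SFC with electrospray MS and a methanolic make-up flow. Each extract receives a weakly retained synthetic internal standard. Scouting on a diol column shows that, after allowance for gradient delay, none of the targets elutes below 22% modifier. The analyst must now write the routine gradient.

Begin at about 18%, a few points below the first target. Starting near 2% would retain the standard better, but would elute it in mostly CO2, where the spray can pulse despite make-up flow. Its area may then fluctuate at a constant retention time, adding noise to every ratio. Because the benefit is not well established across instruments, compare area and ratio precision over six spiked extract injections at each start. Confirm that the targets stay resolved, and choose a standard eluting among them if the present one joins the solvent front.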